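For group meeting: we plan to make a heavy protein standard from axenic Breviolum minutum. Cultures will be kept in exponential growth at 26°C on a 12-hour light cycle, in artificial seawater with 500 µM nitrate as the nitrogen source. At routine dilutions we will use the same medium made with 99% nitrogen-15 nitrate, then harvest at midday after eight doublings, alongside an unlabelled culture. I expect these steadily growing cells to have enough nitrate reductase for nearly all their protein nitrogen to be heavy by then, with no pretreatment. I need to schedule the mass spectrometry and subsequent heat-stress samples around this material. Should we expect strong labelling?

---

Could these cells be short of nitrate reductase? Algae regulate it with light and nitrogen supply, and ammonium can suppress nitrate use. But nitrate is the only nitrogen source here. Eight doublings mean a 256-fold rise in biomass. Cells that achieve this must be assimilating nitrate, whatever the enzyme level at a given hour.

Could they be living on other nitrogen? Symbiotic dinoflagellates can store it, including as crystalline purines. Stores might delay labelling early on, but they cannot support that much growth. Cells may also leak old nitrogen and take it back. That only recycles the starting pool. The culture is axenic, so no bacteria can fix fresh nitrogen, and artificial seawater should add little.

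How much old material remains? The starting biomass is about 0.4 percent of the final amount. With 99 percent nitrate, that puts the ceiling near 98.6 percent heavy nitrogen.

What about light nitrate carried over in the medium? I can try a slow case, with a twofold dilution at each doubling and little nitrate drawdown. The light share of the medium falls to a half, then a quarter, and so on. After eight rounds, about 2 percent of cell nitrogen comes from the old sources. That still gives about 97 percent enrichment. Larger dilutions would do better.

Could the culture stall itself as it thickens? Dense algae shade each other, raise the pH and deplete nutrients. Routine dilution in exponential growth keeps those effects small. Your harvest is also defined by doublings, so slower growth would mainly move the date.

Yes, I expect strong labelling, around 97 to 98 percent of protein nitrogen, and I am confident because it follows from mass balance. No pretreatment is needed. Schedule the mass spectrometry and heat-stress samples as planned.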